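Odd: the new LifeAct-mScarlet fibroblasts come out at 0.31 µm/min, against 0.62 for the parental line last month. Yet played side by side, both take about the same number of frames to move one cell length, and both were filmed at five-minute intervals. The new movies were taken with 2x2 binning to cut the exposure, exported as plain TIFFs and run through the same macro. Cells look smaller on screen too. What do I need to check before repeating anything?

Check the pixel size first, because this is almost certainly a calibration error. Binning 2x2 doubles the width of each pixel, so cells look smaller and move half as many pixels per frame. If the macro still uses the unbinned scale, you get exactly half the speed, and your 0.31 µm/min is really 0.62.

Open one old and one new movie in Fiji and look at Image > Properties. With the same objective and camera, the new pixel width should be twice the old one. Plain TIFFs often lose their calibration, so take the true value from the original acquisition files or a stage micrometer. Then look in the macro for a fixed conversion factor or a Set Scale line, and make sure a global scale isn't overriding the image's own.

For a quick independent check, measure a few nuclei in each movie. They should be about half as wide in pixels in the new set. Confirm that the macro uses five minutes for both sets too.

Correct the scale and rerun, adjusting any settings given in pixels, such as size filters and maximum linking distance. You shouldn't need to refilm to fix this. If you want to state formally that LifeAct leaves speed unchanged, include parental cells in your next session with identical settings, since this comparison spans different months.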